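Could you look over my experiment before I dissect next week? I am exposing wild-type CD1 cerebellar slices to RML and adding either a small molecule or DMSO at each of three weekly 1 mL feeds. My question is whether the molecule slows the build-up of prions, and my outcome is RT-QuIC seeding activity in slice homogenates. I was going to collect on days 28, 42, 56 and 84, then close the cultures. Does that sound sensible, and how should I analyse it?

Yes, that schedule suits your question. Twelve weeks is too short in this tissue when the aim is to show that neurons or synapses are protected. Their loss trails the prion plateau by about two months, so such comparisons belong on days 140–168. Your outcome is the build-up itself, which happens within the period you have chosen. Expect roughly a tenfold rise every week and a half, levelling off at around eleven weeks. You have no degeneration to wait for.

1. Randomise inserts to molecule or DMSO, spreading slices from each pup across the groups. Include mock-exposed cultures as negative controls.
2. Prepare 36 mL of medium for each insert kept to day 84, plus overage, with the same DMSO concentration throughout.
3. Keep your four harvests, and name day 56 as the primary comparison. Controls should still be rising then, whereas by day 84 a slowed culture may have begun to catch up.
4. Normalise homogenates to total protein and assay serial dilutions, so that you obtain a quantitative estimate of seeding activity. Add the molecule to a known positive sample to check that carryover does not inhibit the assay.
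5. Confirm that activity rises over time in the DMSO group and that mocks stay negative. This shows that you are measuring accumulation and not just leftover inoculum. It also checks the approximate timing in your own hands.
6. Compare log10 seeding activity between treatments, with the insert as the replicate, and report the difference with its confidence interval. Use the other harvests to see whether the curve is delayed or remains lower.
7. Cross-check protease-resistant prion protein on day 84, since the two measures can diverge late. Check tissue viability too, because a toxic molecule could lower prion load by harming the slices.

You can then close the cultures as planned and report the effect on prion accumulation.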